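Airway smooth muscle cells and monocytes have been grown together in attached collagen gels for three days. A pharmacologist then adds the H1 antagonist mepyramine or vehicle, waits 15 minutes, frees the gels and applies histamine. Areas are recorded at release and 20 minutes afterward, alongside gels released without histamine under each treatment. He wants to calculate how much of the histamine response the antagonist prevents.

Use the single pretreatment and compare it directly with vehicle. The justification follows from how the area change arises.

Let the drug enter at time zero, with the relevant signal acting between times a and b. An inhibitor tests that signal only if it is effective over that interval. When cells generate their own signals over days, a is unknown and may fall long after dosing. An initial dose can then give a false negative, and separate addition times are required.

Here the experimenter supplies the signal, so a is 15 minutes and b is 35 minutes. All three days of culture precede the drug, leaving no long gap to cover.

For each gel, contraction is C = 100 × (area at release − final area) / area at release. Release causes some shrinkage by itself, so the histamine response is R = C with histamine − C without it. The percentage prevented is therefore 100 × (1 − R with antagonist / R with vehicle). Calculate this from replicate means for each donor, then summarize across donors.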